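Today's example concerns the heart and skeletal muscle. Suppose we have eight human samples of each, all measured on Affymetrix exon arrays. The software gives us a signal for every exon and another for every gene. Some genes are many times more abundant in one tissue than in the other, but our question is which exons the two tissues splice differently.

We calculate a splicing index, SI = ΔE − ΔG, from the log2 changes in exon and gene signal. You might choose PLIER for exons and IterPLIER for genes, since IterPLIER picks probes that follow the gene well. But it also tends to report bigger changes. Imagine a gene that rises with no change in splicing. If its exons read plus two and the gene reads plus three, SI is minus one, and you announce skipping. Let the gene fall instead, and you announce inclusion.

So use RMA for both levels, which means background correction, quantile normalization and median polish of perfect-match probes. Its output is already log2. Keep uniquely hybridizing exons detected in either tissue, within genes that have at least half their exons detected in each. Subtract gene from exon in every sample, and test between tissues.

Then always plot SI against ΔG. You want a flat cloud, and a downward tilt warns that expression is posing as splicing. Even a flat cloud cannot validate a particular exon, so follow up with RT-PCR.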